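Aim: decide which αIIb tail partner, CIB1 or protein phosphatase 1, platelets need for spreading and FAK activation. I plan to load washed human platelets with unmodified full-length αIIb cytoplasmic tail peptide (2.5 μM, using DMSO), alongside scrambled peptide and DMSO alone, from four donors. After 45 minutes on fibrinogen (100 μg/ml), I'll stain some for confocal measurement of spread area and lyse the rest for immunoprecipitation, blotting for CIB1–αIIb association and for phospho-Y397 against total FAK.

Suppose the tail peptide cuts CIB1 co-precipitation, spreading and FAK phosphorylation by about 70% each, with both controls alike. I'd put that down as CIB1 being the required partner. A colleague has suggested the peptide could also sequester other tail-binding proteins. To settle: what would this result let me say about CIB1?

This result would not show that CIB1 is the required partner. It would show that the tail peptide inhibits spreading and FAK activation in a sequence-dependent way while displacing CIB1 from the integrin.

My colleague's objection applies directly to the choice I am trying to make. CIB1 binds the membrane-proximal region of the αIIb tail, and the catalytic subunit of protein phosphatase 1 (PP1) binds the KVGF motif in that same region. A full-length peptide carries both sites and can act as a decoy for either protein. If PP1 were the partner that mattered, I could still see CIB1 co-precipitation, spreading and phospho-Y397 all fall together, so the matching 70% reductions don't favour CIB1. Scrambling destroys both sites, which means that the controls cannot separate the two explanations, and neither would more donors.

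I need a perturbation that distinguishes the partners. I'll look for tail variants that lose binding to one while keeping the other, and verify that selectivity in binding assays first, since the sites overlap. I'll also blot the immunoprecipitates for PP1. CIB1-deficient mouse platelets would provide an independent test, allowing for possible compensation by related proteins. Rescue with excess CIB1 would be weak evidence, because it could simply soak up the peptide and free PP1 too.

Until a selective experiment is done, the notebook should record both CIB1 and PP1 as candidates.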